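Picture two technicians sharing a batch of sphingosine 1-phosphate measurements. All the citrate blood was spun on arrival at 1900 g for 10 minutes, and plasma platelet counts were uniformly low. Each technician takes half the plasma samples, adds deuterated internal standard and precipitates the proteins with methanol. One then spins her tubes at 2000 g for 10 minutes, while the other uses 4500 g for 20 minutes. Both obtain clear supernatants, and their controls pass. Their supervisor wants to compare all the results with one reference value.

Now, when would those two settings worry us? They would matter if the tubes held whole blood. Platelets carry plenty of S1P, and a moderate spin can take most of them out, although you need counts to know that it has worked in your hands. Once it has, you would expect a longer, harder spin of citrate blood to give a slightly higher reading, possibly because red cells release S1P under compression. Different labs have had different results, so try both settings on the same donors' blood before relying on that pattern.

But look at where our technicians parted ways. They had already separated the plasma, using one protocol, and they had already added methanol. What are they pelleting? It is precipitated protein. There is no layer of intact erythrocytes to squeeze, and the plasma's S1P content was fixed before either of them began.

So the supervisor can go ahead. Calculate each ratio of analyte to internal standard, read the concentration from the calibration curve, and use the usual reference for that plasma preparation, without any spin correction.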